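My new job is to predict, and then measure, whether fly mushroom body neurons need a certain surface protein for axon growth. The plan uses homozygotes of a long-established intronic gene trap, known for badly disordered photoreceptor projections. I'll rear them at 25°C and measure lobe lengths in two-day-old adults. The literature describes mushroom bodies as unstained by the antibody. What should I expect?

I notice that the stock counts as functionless because the damage it causes is dramatic. But a harsh treatment can leave a remainder, and a remainder can do a lot. Heavily irradiated soil may still hold a few live bacteria, which can multiply after wetting and inflate counts from supposedly sterile material.

My survivors would be transcripts that skip the cassette and join up the intact coding exons. They wouldn't multiply, but each could be translated many times. If mushroom bodies need less protein than photoreceptors, I'll see normal lobes and wrongly call the requirement eye-specific. So normal lobes are plausible whether or not the gene matters there.

I don't know that this stock leaks. Still, the mouse Sema6a trap also has strong phenotypes, and apparently leaves enough function to hide the needs of an entire cell type. I'll test necessity with a germline deletion, verify protein loss by western blot, and compare it with the trap at matched age, temperature and background. Short lobes in the deletion alone would point to residual function. I'll also check the antibody claim with an endogenous tag, imaging whole neurons while their axons are growing.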